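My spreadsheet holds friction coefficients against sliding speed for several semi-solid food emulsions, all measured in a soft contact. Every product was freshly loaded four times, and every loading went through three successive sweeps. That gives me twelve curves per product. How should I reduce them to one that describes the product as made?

Average only the four first sweeps, speed by speed, and give their standard deviation. Sliding probably breaks the emulsion and coats the contact with fat, making subsequent passes more slippery. Some formulations change more than others, so a mean of all twelve curves can hide real differences.

Keep separate averages for the second and third sweeps to judge shear stability. For each loading, calculate (first peak − third peak)/first peak; a small value is one sign of stability. The breakdown is inferred, so check droplets under a microscope before and after testing.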